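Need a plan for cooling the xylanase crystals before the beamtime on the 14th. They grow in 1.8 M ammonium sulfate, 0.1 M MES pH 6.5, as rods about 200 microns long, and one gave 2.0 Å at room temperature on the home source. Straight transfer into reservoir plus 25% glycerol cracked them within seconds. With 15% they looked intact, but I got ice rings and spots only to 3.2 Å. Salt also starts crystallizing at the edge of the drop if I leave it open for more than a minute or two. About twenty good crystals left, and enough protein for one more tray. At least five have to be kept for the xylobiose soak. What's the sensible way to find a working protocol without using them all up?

My first choice would be sodium malonate, which usually suits crystals grown in ammonium sulfate and is itself a cryoprotectant. The glycerol results suggest osmotic shock at 25% and too little protection at 15%.

1. Set up the last tray now, with seeding, and reserve seven crystals for xylobiose.
2. Cool loops of solution alone and check for ice on the home source. Try 2.0, 2.5 and 3.0 M malonate at pH 6.5, and 20 to 25% sucrose or glycerol made up with the full 1.8 M ammonium sulfate. Adding glycerol to reservoir dilutes the salt, which may have contributed to the cracking.
3. Test two crystals in the lowest ice-free malonate concentration, passing through a half-and-half mix with reservoir, for 10 to 30 seconds each.
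4. If that fails, try two in sucrose, raised in 5% steps of about 30 seconds, then two in Paratone with the surrounding liquid wicked away.
5. Stop when you get near 2.0 Å without ice, confirm on another crystal and store both.

Cover opened drops with paraffin oil to stop salt forming. Include xylobiose in every cryo solution for the soaked crystals, and avoid glycerol there if possible, since it can occupy sugar sites. If nothing works after eight crystals, arrange room-temperature collection in capillaries or sleeves.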